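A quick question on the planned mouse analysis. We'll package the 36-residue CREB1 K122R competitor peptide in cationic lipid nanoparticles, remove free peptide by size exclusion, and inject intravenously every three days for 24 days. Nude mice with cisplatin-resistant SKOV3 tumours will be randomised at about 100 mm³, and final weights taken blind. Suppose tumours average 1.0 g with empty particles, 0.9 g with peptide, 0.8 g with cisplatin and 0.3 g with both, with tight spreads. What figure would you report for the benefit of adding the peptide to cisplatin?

Three days is a long gap for a 36-residue peptide, which serum proteases could clear quickly if it were free. Yours is packaged in particles, though, with free peptide removed, so it has some protection. More decisively, if too little survived to act, the combination tumours would weigh about the same as those given cisplatin alone, and they are far smaller. Any degradation is already part of how this regimen performs, so there's nothing to correct for.

The comparison I want is therefore 0.3 g against 0.8 g. I'd report that adding the peptide formulation reduced mean final tumour weight by 62.5%, or 0.5 g, relative to cisplatin alone, with a confidence interval calculated from the individual mice. The 70% reduction against empty particles describes the whole combination.

Is that more than the two effects simply stacking? Independent action predicts roughly 0.9 × 0.8 × 1.0 g, or 0.72 g. Your 0.3 g is well below that, which supports sensitisation to cisplatin by a peptide that does little alone.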